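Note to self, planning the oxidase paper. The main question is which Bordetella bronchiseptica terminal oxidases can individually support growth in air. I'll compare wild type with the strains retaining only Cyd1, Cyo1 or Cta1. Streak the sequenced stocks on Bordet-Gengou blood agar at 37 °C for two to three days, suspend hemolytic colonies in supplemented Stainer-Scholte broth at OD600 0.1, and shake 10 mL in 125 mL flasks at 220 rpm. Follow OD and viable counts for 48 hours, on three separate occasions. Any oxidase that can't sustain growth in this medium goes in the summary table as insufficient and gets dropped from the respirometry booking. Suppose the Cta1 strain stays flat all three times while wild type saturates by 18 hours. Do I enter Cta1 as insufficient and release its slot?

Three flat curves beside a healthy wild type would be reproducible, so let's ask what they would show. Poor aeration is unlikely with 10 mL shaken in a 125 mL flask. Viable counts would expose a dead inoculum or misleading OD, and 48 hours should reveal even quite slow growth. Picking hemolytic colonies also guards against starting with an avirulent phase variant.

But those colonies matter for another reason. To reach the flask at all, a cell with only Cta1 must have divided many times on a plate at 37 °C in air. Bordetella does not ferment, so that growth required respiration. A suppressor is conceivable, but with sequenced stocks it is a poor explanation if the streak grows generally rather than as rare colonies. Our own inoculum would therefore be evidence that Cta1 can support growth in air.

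We could blame the broth's recipe, so let's see what that would predict. If Stainer-Scholte lacks something this strain needs, it should probably fail on Stainer-Scholte agar too. If it forms colonies there, the nutrients are adequate, and either liquid culture or the direct transfer is at fault. Putting those colonies into broth separates the last two. Our three identical runs separate none of them.

Which way this falls cannot be reasoned out, and we have only a small amount of experimental evidence on the strain to go by. It does grow on the defined agar, and from there it grows in broth about as well as wild type, although it fails when taken straight from Bordet-Gengou. Nobody has established why, and the behavior may be peculiar to this mutant. Even an entry saying that it cannot grow in this broth could therefore mislead.

We should hold the slot and retest before filling in the table. We'll restreak the mutant once on supplemented Stainer-Scholte with about 1.5% agar at 37 °C, checking daily for colonies, and take the comparison strains through the same route. Then we'll dilute three independent broth starters of each to OD600 0.1 and follow OD and viable counts as planned. If the mutant grows, we enter Cta1 as sufficient and state how the inoculum was prepared.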